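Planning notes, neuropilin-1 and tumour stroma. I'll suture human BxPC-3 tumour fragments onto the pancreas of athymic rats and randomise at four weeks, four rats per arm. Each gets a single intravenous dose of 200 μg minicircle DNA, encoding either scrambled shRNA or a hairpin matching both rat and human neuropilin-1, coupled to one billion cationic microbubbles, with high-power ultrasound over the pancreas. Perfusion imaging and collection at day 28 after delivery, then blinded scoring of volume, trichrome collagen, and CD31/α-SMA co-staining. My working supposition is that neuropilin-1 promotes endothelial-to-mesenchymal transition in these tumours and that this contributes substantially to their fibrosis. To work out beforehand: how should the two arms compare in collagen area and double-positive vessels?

If I imagine this study misleading me despite a well-behaved scrambled arm, my first suspect is silencing that faded before collection. Minicircles don't replicate, so dividing cells dilute them. However, they resist the transcriptional shutdown that affects ordinary plasmids and can express for weeks, and microbubbles deliver chiefly to the vessel wall. Collagen also records deposition over the whole interval. To erase the difference, knockdown would have to end early enough for fibrosis to catch up. I think some attenuation is likelier than complete masking, although the four weeks of collagen deposition before treatment will also narrow the gap. A negative result would need evidence of early endothelial knockdown before I trusted it.

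Working back from a misleading positive, I reach the staining. Pericytes and smooth muscle cells express α-SMA immediately beside CD31-positive endothelium, and neuropilin-1 loss can reduce vessel numbers. Either could substantially affect a raw count of double-positive vessels. I would score co-expression within individual cells in confocal sections, as a fraction of CD31-positive cells or vessels.

The scrambled arm also cannot tell me which cells caused a fall in collagen. The hairpin can act in human tumour cells and rat fibroblasts, and reduced vascular supply could alter the stroma. Intravascular delivery favours an endothelial effect, but these routes could contribute. They mainly limit the mechanistic claim, without giving me a good reason to reverse the prediction.

If the supposition is right, I expect the neuropilin-1 arm to have a lower collagen fraction in viable tumour and a smaller proportion of double-positive vessels at day 28, probably with lower perfusion and volume. The reductions should be partial. That pattern would support a role for neuropilin-1 in both transition and fibrosis, while establishing how much collagen comes from former endothelial cells would require lineage tracing.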